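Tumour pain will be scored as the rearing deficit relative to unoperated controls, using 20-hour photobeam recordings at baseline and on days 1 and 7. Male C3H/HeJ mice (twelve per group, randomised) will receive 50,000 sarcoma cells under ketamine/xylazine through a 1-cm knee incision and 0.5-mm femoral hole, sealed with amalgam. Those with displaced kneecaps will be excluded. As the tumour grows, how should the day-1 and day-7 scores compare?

Let's ask what rearing needs before it can serve as a pain score. Photobeam counts are simplest to interpret in animals with mechanically sound limbs, where the painful condition is the only difference between groups. To rear, a mouse must load and extend its hind legs. Here we have opened a knee, drilled the femur and given an anaesthetic, while the controls have had none of this. Our score therefore contains both surgery and tumour.

How big is each part? On day 1, we have 50,000 cells that have had no time to destroy bone, alongside a fresh incision, an inflamed joint and some anaesthetic after-effects. We should expect a large deficit that is almost entirely procedural. Excluding displaced kneecaps removes the worst mechanical failures, but leaves ordinary postoperative pain.

By day 7, the anaesthetic is long gone and the wound is healing, but joint and bone injury can still suppress rearing for a week or more. Meanwhile, the tumour is at an early stage. In this kind of femoral sarcoma model, clear bone destruction and pain generally develop over roughly the second and third weeks. For the score to rise, new tumour pain would have to outweigh all the recovery since day 1, which is unlikely. Baseline recordings cannot separate the two, because they precede both.

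So we should expect the deficit to be largest on day 1 and smaller, though probably still present, on day 7, even as the tumour grows. Neither score can be read as tumour pain. We need a sham group with the same anaesthetic, incision, drilling, amalgam and exclusion rule, injected with vehicle, and recordings extended to about days 14 and 21. Tumour and sham mice should look alike on day 1 and perhaps on day 7, and their later separation is the deficit we can attribute to the tumour.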